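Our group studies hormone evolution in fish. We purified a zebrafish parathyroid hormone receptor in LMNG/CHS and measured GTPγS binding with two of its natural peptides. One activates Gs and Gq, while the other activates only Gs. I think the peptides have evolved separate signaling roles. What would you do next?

Detergent can cost a receptor one G protein response with one ligand while its other responses look healthy, even in LMNG/CHS. More replicates in micelles cannot expose this, and whether your receptor is affected needs testing.

Transfer the same preparation into lipid, such as 12% DMPC:CHAPSO bicelles at 2.8:1. Retest Gs and Gq with each peptide at saturation, against peptide-free bicelle baselines. If the second peptide now activates Gq, the gap was environment-dependent. Pursue your evolutionary explanation if Gq remains silent both there and in a cellular IP1 assay.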